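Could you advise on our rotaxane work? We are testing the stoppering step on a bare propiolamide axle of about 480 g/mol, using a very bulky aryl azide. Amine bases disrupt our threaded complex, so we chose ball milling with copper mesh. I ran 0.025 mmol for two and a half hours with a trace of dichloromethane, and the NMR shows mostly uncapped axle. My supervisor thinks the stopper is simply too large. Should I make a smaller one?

Keep your stopper until you have tried sodium ascorbate and a full day's milling. Even metallic copper can benefit from this reductant, and the two changes together can raise a hindered coupling's yield severalfold. Your present run cannot separate excessive bulk from poorly activated copper.

Confirm the azide's stability to heat and impact, and remove any sodium azide, which gives explosive products with copper or dichloromethane. Clean the mesh with 1 M HCl, water and acetone, then dry it and cut it into 5 mm squares.

Put 12 mg of axle, 1.5 equivalents of azide, 5 mg of ascorbate (1.0 equivalent) and 96 mg of mesh in a 1.5 mL steel jar with five 3 mm balls. Add 0.23 µL of dichloromethane per milligram of solids, mesh included. Mill at 30 Hz, following conversion against an NMR internal standard at 3, 6 and 8 h, and longer if it keeps growing.

Experience with these conditions is limited, so run a jar without ascorbate alongside. Check separately that your threaded complex tolerates the additive.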